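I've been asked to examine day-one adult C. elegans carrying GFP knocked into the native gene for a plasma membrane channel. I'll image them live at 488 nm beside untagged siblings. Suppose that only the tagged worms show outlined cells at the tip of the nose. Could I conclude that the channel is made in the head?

Overexpression is the obvious objection, but this tag sits at the native locus.

What catches my eye is that I'm keeping a specimen intact to read one small, anchored label. Such features can outlast the specimen, so harsh but useful treatments get dismissed too soon. Spiders kept for years in ethanol can still yield RNA sequences, probably because drying slows decay. Likewise, a brief dip in 95°C water generally spares membrane-anchored GFP while nearly abolishing the glow of gut granules.

That might well work on this strain, but it helps only where granules hide something. They lie in the intestine, and I'm looking at the nose. I'll mount live worms in 3 mM levamisole and use identical settings for both groups. Outlines confined to tagged animals would support expression in the head.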